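A mouse can look healthy while troponin from its injured heart peaks in its blood. When illness appears days after the dose, the marker may be normal again, probably because leakage has subsided and the protein clears quickly. Any signal that rises and is then removed can hide inside an unsampled interval.

**Exercise**

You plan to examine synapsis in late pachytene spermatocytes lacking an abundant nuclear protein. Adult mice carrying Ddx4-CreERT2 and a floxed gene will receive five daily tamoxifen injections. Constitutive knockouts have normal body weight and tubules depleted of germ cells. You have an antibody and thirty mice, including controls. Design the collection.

**Solution**

This signal, too, is triggered once and open to removal. Tamoxifen matches the dose, and protein-negative cells match troponin. The depleted tubules warn that such cells may die without replacement. A late sample would then contain mostly cells that escaped deletion, and their normal synapsis would wrongly suggest a dispensable protein.

Even abundant proteins can leave nondividing spermatocytes within days, so the negative fraction can peak early and fall. Pilot days 0, 2 and 4 after the last injection, adding 6 and 8 if mice allow. Count late pachytene cells per tubule and co-stain for the protein. Choose the earliest day with mostly negative cells and counts close to those of tamoxifen-treated controls.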